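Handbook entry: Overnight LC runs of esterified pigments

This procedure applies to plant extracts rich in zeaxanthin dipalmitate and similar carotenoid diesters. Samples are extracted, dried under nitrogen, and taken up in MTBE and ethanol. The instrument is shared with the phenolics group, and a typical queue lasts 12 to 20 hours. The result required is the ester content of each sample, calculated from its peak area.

1. Include 0.1–0.2% butylated hydroxytoluene during extraction, so that protection from oxidation does not depend on cooling.
2. Set the tray to 20 °C, checking what the previous user left. At 10 °C, half the diester signal can disappear within a working day despite the MTBE, probably through crystallization. Antioxidants and amber vials cannot stop that.
3. Verify stability beforehand, because losses may vary between extracts. Inject the most concentrated one hourly for the queue's length and regress area on time. Hourly percentage drift, 100 × slope / intercept, should be near zero.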